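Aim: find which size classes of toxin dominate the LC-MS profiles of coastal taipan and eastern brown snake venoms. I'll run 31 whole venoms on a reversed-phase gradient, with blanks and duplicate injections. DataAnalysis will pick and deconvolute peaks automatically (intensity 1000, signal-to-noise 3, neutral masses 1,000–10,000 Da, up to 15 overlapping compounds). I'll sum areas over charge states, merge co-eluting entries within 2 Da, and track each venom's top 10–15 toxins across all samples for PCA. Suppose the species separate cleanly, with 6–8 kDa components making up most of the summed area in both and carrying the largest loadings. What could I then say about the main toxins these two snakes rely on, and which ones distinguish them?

I could say only that 6–8 kDa components dominate the signal between 1 and 10 kDa and separate the species within that range. I couldn't call them the main toxins of either snake, because the deconvolution window excludes several of the most important ones.

Phospholipase A2 chains are roughly 13–15 kDa, so the subunits of taipoxin in the taipan and textilotoxin in the brown snake will be missed even when those complexes dissociate on the column. The prothrombin activators behind both snakes' severe clotting disturbances are far larger still. None of these can enter my top 10–15 lists or the PCA, however abundant they are, and blanks and duplicates won't reveal the omission.

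The 6–8 kDa components are probably three-finger toxins and Kunitz-type peptides, which I would expect to dominate once the larger proteins are excluded. The separation would be real, but these need not be the biggest differences between the venoms. Peak area also depends on ionisation efficiency and doesn't measure a toxin's contribution to subduing prey.

I'll widen the deconvolution range, check that the acquired m/z range covers the larger proteins, and compare the assigned peaks with a 214 nm UV trace to see how much material is unaccounted for. SDS-PAGE and tryptic LC-MS/MS should cover the large, glycosylated components that intact analysis handles poorly. Without those changes, I'll report this as a comparison of the low-mass fractions.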